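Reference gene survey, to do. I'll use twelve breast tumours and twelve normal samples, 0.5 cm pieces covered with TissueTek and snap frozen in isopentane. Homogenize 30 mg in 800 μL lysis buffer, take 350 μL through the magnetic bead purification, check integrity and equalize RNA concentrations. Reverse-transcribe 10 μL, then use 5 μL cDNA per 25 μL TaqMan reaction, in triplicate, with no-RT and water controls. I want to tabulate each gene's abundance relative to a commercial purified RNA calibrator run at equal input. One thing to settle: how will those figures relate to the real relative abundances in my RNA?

The calibrator never meets TissueTek, so any inhibition from the embedding medium would affect only my samples, raising their threshold cycles and making transcripts look scarcer. No-RT and water controls wouldn't reveal that. For it to happen, though, an inhibitory amount would have to survive purification.

The medium is mainly water, with water-soluble polyvinyl alcohol and polyethylene glycol, and it sits on the outside of the tissue. Even a few milligrams clinging to a 30 mg piece would amount to roughly a percent or less of the lysate, with the polymers only a fraction of that. I take under half of this forward, and the RNA stays on the beads while successive washes remove soluble material. Whatever remains is diluted again in reverse transcription and another fivefold in the PCR. Such traces are very unlikely to shift threshold cycles noticeably, so the medium gives me no reason to change the protocol.

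With intact RNA, equal inputs and clean controls, I can average the triplicates and calculate each gene's abundance as 2 raised to the power of (calibrator Ct minus sample Ct), using the measured amplification factor if it differs from 2. A sample crossing one cycle earlier has about twice the calibrator's level.

The tabulated figures should match the real abundances relative to the calibrator, per unit of total RNA, within ordinary RT-qPCR error, in both tumour and normal samples.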